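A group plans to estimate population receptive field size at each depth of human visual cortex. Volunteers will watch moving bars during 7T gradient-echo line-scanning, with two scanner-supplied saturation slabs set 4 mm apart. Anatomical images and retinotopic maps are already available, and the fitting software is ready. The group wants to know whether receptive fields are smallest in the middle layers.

Line-scanning data arise by suppressing tissue on both sides of a strip, exciting a slice and encoding position only along that strip. Whatever escapes suppression is summed into the depth bins.

**1. Why could the fitted sizes mislead?**

Thick slabs have broad transitions, so the real strip can be several times wider than the gap. It pools cortex that prefers different visual positions, which can enlarge fitted fields. Where cortex curves, it also mixes layers.

**2. What must happen before fitting?**

The group must calibrate locally. Some systems yield about 7–9 mm at +4 mm, while others need overlap, for reasons that remain unclear.

First, centre slabs of thickness T at ±(T + G)/2, where a negative gap G means overlap.

Second, acquire an unsaturated reference and saturated images, all phase encoded with functional timing. Begin at +4 mm or slightly higher and step down. Enter overlap only while enough centre signal persists, since the slabs also suppress the strip.

Third, average about ten cross-line profiles per setting. Measure full width at half maximum (FWHM) and centre signal relative to the reference. Compute leakage as outside signal divided by total signal, using both the FWHM and the intended width, because FWHM alone flatters broad lines.

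Finally, adopt the narrowest setting with adequate temporal SNR and report its measured width. Expect about 6–9 mm.

**3. What if the maps show that only 4 mm is suitable?**

Standard slabs would lose too much signal, so the group should program four Shinnar–Le Roux bands. Two inner bands sit 3 mm apart (15 mm thick, time-bandwidth product 19, 7.8 ms, 110°). Two outer bands (120 mm, product 2.7, 3.8 ms, 120°) cover the rest, with their soft edges away from the line. Root flipping reduces peak RF power. TR should stay near 250 ms, as SAR becomes limiting around 200 ms.

A sharper profile does not establish better functional sensitivity, so a pilot run is sensible. With either design, every session needs a saturated, phase-encoded check of width, centring and residual fat.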